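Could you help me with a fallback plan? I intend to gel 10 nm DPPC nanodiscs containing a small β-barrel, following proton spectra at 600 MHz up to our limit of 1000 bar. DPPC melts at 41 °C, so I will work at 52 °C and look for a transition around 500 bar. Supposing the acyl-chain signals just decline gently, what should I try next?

I would start with the origin of that 500 bar. It describes one substance, and you are applying it to a composite. Expectations moved between classes stay anchored to the first. Microbiologists encounter this when replication speeds from other species predict too few partly copied chromosomes in a slow grower, probably explaining why a single insert can look duplicated.

Your anchor is pure DPPC. If the barrel hinders ordering, the midpoint could lie beyond your limit, and you might conclude that these discs cannot gel.

In DMPC discs, one small barrel delays gelation by 600–650 bar, like lowering the melting point by 10 °C, and simulations suggest that the nearest two lipid shells stay disordered. For DPPC, treat a similar shift as a suspicion. Cool to about 42 °C and compare loaded with empty discs every 100 bar, allowing 15 minutes per step. If I am right, the loaded discs should show an inflection at higher pressure. Cool further if their signals stay strong, or warm if they start weak. Confirm that warming raises the inflection pressure, and assign phases from the loaded curve.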